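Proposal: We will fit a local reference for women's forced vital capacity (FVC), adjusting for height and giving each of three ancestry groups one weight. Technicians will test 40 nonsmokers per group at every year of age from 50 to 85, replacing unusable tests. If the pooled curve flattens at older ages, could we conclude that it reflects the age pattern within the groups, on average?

Review: Pooled trends can mislead when the portion being observed changes, much as a growing pig's skull opening comes to frame different brain tissue and makes labels seem lost. Something comparable probably affects GLI 2023, whose constant weights leave Europeans dominant at the oldest ages. Its FVC surpasses all the 2012 groups' after about 78 in women and 91 in men of average height, lowering percent predicted.

That explanation requires group shares to vary with age. Your quotas make weight × count identical at every age for each group, so there is no change in ancestry mix for the curve to absorb. Fit the pooled model as proposed, and report any flattening as the groups' average cross-sectional pattern.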